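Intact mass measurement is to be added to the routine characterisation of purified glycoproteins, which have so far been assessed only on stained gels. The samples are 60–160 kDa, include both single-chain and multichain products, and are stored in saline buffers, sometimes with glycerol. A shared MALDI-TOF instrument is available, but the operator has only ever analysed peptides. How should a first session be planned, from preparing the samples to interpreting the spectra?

Plan the first session around BSA, an IgG and one or two well-behaved products, aiming to establish settings before tackling unknowns.

Exchange about 20 µg of each into 0.1% TFA, or 20 mM ammonium acetate if it precipitates, aiming for 0.5–1 mg/mL. Salt and glycerol suppress signal, so use repeated centrifugal filtration or C4 tips. Prepare a second aliquot reduced with 20 mM DTT for 30 minutes at 56 °C, and a third also treated with PNGase F, desalting afterwards and avoiding detergents.

Use sinapinic acid at 10 mg/mL in 50% acetonitrile with 0.1% TFA. Mix sample and matrix at 1:1 and 1:4, and dry 1 µL spots. Super-DHB is worth trying for heavily glycosylated products.

Select linear positive mode, roughly m/z 10,000–200,000, with low-mass deflection. Use more laser power than for peptides, sum 1,000–2,000 shots, and calibrate on adjacent protein standards. If BSA works but samples don't, wash their spots briefly with cold 0.1% TFA.

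Expect broad peaks giving average masses, with accuracy around 0.1–0.5% and about 2–3 kDa extra per N-glycan. Peaks at half and double the expected value are usually doubly charged ions and nonspecific dimers. Disulphide-linked chains separate on reduction, whereas noncovalent partners generally separate anyway. Peak heights don't measure chain ratios, and small modifications need electrospray MS or peptide mapping.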